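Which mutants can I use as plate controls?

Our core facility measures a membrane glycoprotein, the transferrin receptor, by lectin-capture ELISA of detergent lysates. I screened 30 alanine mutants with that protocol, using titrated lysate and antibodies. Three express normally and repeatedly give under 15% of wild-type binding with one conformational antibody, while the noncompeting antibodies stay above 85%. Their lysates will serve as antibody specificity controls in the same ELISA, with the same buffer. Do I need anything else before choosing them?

Best answer: Your controls will be used as lysates in the very assay that selected them. You have therefore measured exactly the property you need, and you can choose all three.

Extra work becomes necessary when someone takes binding in a lysate as evidence that a protein's fold tolerates substitution in the membrane. Solubilization and lectin enrichment may change the accessible epitopes or the population being sampled, so that claim requires repeating the antibody panel on cells, passing mutants included. Your plan involves no such inference, and a different result on cells would not make these lysates worse controls.

Finish in the usual way. Confirm that your percentages are 100 × (mutant − mock)/(wild type − mock), taken within the linear range. The working limits are expression of at least about 40%, test antibody binding below 25%, and noncompeting antibody binding above 75%, all of which your candidates meet. Run wild-type and mock lysates beside them, and describe them in the protocol as selectively losing that antibody's binding after solubilization and lectin capture.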